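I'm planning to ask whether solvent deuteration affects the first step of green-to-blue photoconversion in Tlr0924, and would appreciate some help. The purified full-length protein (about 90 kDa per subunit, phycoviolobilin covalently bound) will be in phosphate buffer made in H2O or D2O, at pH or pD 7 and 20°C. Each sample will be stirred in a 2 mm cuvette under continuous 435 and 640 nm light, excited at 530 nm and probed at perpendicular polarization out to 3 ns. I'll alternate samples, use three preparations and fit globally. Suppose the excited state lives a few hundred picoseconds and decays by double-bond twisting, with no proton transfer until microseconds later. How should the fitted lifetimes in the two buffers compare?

The lifetimes should be essentially the same, with a D2O/H2O ratio close to 1.

A substantial kinetic isotope effect arises when motion of an exchangeable proton is part of the step that limits the rate. Here the excited state decays by twisting about the bilin's C15=C16 double bond. Deuteration of the pyrrole nitrogens and nearby residues barely changes the mass being moved or the barrier to twisting. Proton transfer microseconds later cannot affect a decay that has already finished. D2O is roughly 25% more viscous at 20°C and forms slightly stronger hydrogen bonds, so a slight slowing is possible, but the chromophore feels mainly its protein pocket.

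Perpendicular probing does mix orientational changes into the signal, so it is reasonable to ask whether slower tumbling in D2O could mimic an isotope effect. A protein with 90 kDa subunits has a rotational correlation time of roughly 40 ns or more, about a hundred times your excited-state lifetime. Tumbling would alter the signal by roughly 1% or less over that lifetime, and the difference between buffers would be only a fraction of that. The bilin is anchored in its pocket, and any dipole reorientation on twisting is shared by both samples. Polarization therefore will not upset the comparison.

Expect closely overlapping traces and matching lifetimes of a few hundred picoseconds, consistent with a first step that involves no rate-limiting proton transfer.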